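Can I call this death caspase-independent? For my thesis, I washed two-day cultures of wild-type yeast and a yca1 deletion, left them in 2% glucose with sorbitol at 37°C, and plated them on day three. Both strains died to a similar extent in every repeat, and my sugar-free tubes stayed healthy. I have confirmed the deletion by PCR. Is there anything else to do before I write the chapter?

Yes, retest with less sugar. Wild-type killing is already maximal around 10 mM, and your 2% is 110 mM. That excess can erase nearly three logs of protection from deleting YCA1, however often you repeat it.

Run wild type at 0, 2, 4, 6, 8, 10, 20 and 110 mM, and find where killing levels off while colonies remain countable. Test both strains there and at 110 mM, comparing log10(mutant survival / wild-type survival) between doses. The threshold may differ in your background. For now, write only "no protection detected at 2% glucose."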